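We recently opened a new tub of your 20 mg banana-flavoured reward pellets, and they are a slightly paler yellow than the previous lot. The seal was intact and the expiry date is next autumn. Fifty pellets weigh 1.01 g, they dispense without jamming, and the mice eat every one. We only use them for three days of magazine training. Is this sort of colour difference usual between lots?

Yes, a slight difference in shade between lots is usual for flavoured pellets, and it generally comes from small variations in the ingredients or colouring. Yours average 20.2 mg, dispense properly and are being eaten, so go ahead and use them for magazine training.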